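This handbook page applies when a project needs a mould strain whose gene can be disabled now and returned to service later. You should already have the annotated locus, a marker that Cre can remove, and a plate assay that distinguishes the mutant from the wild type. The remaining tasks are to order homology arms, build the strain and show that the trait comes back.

1. **Insert about 7 bp before a well-supported start codon, removing no bases.** This choice matters most. A cassette can block the gene here or in an intron, but excision leaves 34 bp of loxP. That remnant can be almost harmless upstream, yet seriously weaken a gene from a short intron with intact splice signals.
2. **Draft the final allele.** Use directly repeated loxP sites around a thymidine kinase and resistance fusion. Minimise spare bases and avoid adding a start codon, which could divert translation.
3. **Purify the targeted strain and verify the defect.** Surviving wild-type nuclei could mimic recovery.
4. **Give protoplasts Cre protein and plate on fluorodeoxyuridine.** Titrate from about 60 µg/L. Omit Cre from one sample to measure background.
5. **Run PCR with two flanking primers and one internal primer.** Clean excisants give only a band of wild-type length plus the remnant.
6. **Compare several excisants with both ancestral strains from equal inocula.** Onset and intensity determine when and how to score. This check is necessary because support for the placement is limited and other labs report mixed outcomes.

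Permanent deletions need no such care over position.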